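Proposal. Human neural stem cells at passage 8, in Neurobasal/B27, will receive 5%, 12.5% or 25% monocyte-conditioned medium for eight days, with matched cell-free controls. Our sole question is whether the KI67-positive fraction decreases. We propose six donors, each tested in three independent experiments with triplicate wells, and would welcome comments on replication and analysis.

Review. I paused over putting every replicate in one base, since a culture environment that blocks a response will block it in every repeat. Indeed, for unknown reasons, Neurobasal/B27 can keep neuronal and glial markers from rising with this treatment. A claim of no differentiation would need low-passage cells in KnockOut DMEM/F-12 with B27.

Such masking may well occur in your wells, but it misleads only when a conclusion depends on those markers. Yours concerns KI67, which falls in either base, so a second medium is unnecessary. Keep the design. Average the triplicates, model the KI67 percentage against conditioning, dose and their interaction, with donor and experiment as random effects, and report the change with its confidence interval.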